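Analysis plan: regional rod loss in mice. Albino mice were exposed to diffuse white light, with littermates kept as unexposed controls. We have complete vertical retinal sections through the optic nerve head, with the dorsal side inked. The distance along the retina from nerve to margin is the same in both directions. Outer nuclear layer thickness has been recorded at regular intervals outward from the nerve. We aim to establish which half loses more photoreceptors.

Dividing at the nerve misassigns damage when the nerve is off center, as in adult zebrafish, where a lesion just dorsal to it can belong to the ventral half. Such sections must be divided halfway along the retinal arc. Here the distances from nerve to margin are equal, so the nerve already marks that point and no tissue can change sides. We will therefore divide at the nerve as usual, express thickness relative to matching control positions, and compare mean dorsal and ventral thinning within each mouse.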